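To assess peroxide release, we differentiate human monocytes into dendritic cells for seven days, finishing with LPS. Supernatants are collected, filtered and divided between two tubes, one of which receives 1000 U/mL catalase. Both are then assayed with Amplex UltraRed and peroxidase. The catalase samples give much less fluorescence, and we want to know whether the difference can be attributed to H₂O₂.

Catalase results need extra care when living cells spend days with the enzyme, because their intracellular oxidant signal can rise even as medium peroxide falls. Here the enzyme meets only filtered supernatant. No cells are present to adapt, so the lost signal can be read as H₂O₂ in the usual way.

1. Process both tubes promptly and together, because peroxide decays in medium.
2. Let catalase act before adding the detection mixture, since it cannot remove fluorescent product that has already formed.
3. Prepare fresh H₂O₂ standards in matching unused medium, because medium components affect the response.
4. Treat a high standard with catalase as well. A fall to about the blank confirms that the enzyme removes enough peroxide.
5. Subtract each catalase reading from its untreated partner and divide by the standard curve's slope, staying within the linear range. Correct for any dilution to obtain the concentration.
6. Report the result as supernatant H₂O₂ at collection. This claim needs no intracellular staining or antioxidant rescue.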